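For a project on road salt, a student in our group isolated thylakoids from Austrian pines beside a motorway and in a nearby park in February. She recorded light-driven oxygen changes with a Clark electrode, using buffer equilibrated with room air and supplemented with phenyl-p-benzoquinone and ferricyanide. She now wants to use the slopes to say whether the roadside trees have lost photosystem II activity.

Those slopes may mix photosystem II activity with light-driven oxygen uptake, which is strong in cold-acclimated pine and persists despite both acceptors. She should repeat the assay after bubbling the buffer to zero oxygen with nitrogen, adding thylakoids in darkness and bubbling back to zero. She should then stop the gas, seal without bubbles, illuminate immediately and read the early net slope. Because support for this comes from Scots pine, matched aliquots in air should decide. If they read lower or run backward, she should compare sites using the purged rates.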